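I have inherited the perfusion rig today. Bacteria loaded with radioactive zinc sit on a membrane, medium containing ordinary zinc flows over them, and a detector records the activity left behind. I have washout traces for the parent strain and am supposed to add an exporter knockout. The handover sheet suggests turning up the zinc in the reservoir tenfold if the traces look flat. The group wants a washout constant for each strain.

That reservoir is also dosing my cells continuously. If the knockout cannot keep up, incoming zinc may inhibit it or dilute its internal label, and turning up the concentration could flatten the trace further.

I therefore need each strain's half-inhibitory concentration for growth (IC50) first. I will begin near a tenth of it, still well above the tracer concentration, and bracket that with other doses. The detector is blind to ordinary zinc, so I will digest matched membranes before and after perfusion and measure total zinc per cell by ICP-MS.

I will fit C(t) = C0 × exp(−kt), check C0 against the measured load, and compare k and retained label with a run lacking added zinc. A run with 100 µM EDTA will help reveal any recapture of label.

Slower washout with soaring total zinc will mean overload and a lower working dose. It will not prove that total export dropped. Evidence for this slowdown is limited, so I must check it on this rig without assuming it.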